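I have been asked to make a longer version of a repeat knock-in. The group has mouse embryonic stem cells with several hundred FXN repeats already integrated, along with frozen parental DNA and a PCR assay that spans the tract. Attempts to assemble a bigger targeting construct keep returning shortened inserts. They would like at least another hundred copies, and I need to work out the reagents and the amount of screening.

My instinct is to nick, since that would leave the neighboring DNA intact. But nick-driven expansion is a C9orf72 behavior, and at FXN I could screen for weeks and find nothing. The choice that matters most is using wild-type Cas9 to break both strands. That should leave most tracts as they are and add 100–240 copies in something like 3% of clones.

I need a single guide cutting unique DNA roughly 15 bp from the repeat. If I can, I will try upstream and downstream guides in separate samples. For two million cells, I will precomplex 120 pmol of protein with 230 pmol of guide RNA and electroporate, with no donor and no selection. Untreated cells get subcloned too, so I can see spontaneous changes.

The cells go onto feeders, then onto gelatin after two days. I pick on day ten after electroporation. How many? For frequency p, ln(0.05)/ln(1−p) colonies give me a 95% chance of a hit, so I need around 100 if p is 3% and 300 if it is 1%. I will budget for 200–300.

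Next comes PCR across the tract, with the parent in a neighboring lane. An empty lane could just mean a lost primer site, so it earns no credit. Larger products go to long-read sequencing for length, purity and mosaicism. I will also read both flanks, expecting small indels at the cut, and freeze cut siblings of unchanged length as controls for those scars. Any second round has to wait until I know the guide site survived.

The support for that 3% is sparse, and other groups have had mixed outcomes. I will recalculate p from my first plate. If the motif or cell type changes, I will compare cutting with nicking on a small scale before committing.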